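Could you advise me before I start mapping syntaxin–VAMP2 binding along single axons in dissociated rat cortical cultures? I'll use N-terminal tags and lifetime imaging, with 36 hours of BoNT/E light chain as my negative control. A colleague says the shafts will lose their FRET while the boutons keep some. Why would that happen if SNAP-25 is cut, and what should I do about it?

Your colleague is right. Shaft FRET comes from post-fusion complexes, and blocking exocytosis cuts off their supply. Boutons stay around 12–16% bound. That probably reflects pre-fusion syntaxin–VAMP2 binary complexes, but three-SNARE complexes that escape cleavage or hold a cut fragment would look identical. Settling it takes more, such as persistence in a SNAP-25 knockout. Since release is blocked, those spots don't indicate readiness to release either. For your maps, describe them as toxin-resistant FRET, and plate a donor-only sample whose boutons will set your zero.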